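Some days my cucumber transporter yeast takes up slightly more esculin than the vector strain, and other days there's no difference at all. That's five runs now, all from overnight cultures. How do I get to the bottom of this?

My first suspect is the overnight cultures. They reach different stages of glucose exhaustion each day, which changes both expression and the proton gradient driving uptake, and that can easily hide a weak signal. Dilute into fresh selective medium at an OD600 of 0.2 and harvest at about 0.8, using recent transformants.

The next candidate is handling noise, since a little leftover esculin or a lost pellet can mimic or erase a small difference. Load equal cell numbers with 1 mM esculin at pH 4 for an hour at 30 °C, wash three times in cold buffer, and read at 367/454 nm with fixed gain. Normalise to OD600 measured after washing.

To settle it, compare overnight and log-phase cultures on one plate, using three transformants each of your construct, empty vector and a known positive such as potato SUT1. Repeat on two more days. If log-phase cells separate consistently, you have your fix. If SUT1 is erratic too, the assay still needs attention. Look under a DAPI filter as well, because a few bright dead cells can pass for uptake.

If SUT1 is consistently bright and yours still hovers around vector, compare 1, 2, 4 and 8 mM esculin at pH 5, since 1 mM can leave a working, low-affinity SUT4 type at background. More doesn't help every transporter, so check against vector at each concentration and confirm that 20 mM sucrose lowers the signal.

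If that fails too, treat the five runs as no evidence of esculin transport. The protein may be poorly expressed, held inside the cell or selective against esculin, particularly if it belongs to the SUT2 or SUT4 clade. Check a GFP fusion, then move to labelled sucrose or SUSY7 growth on sucrose.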